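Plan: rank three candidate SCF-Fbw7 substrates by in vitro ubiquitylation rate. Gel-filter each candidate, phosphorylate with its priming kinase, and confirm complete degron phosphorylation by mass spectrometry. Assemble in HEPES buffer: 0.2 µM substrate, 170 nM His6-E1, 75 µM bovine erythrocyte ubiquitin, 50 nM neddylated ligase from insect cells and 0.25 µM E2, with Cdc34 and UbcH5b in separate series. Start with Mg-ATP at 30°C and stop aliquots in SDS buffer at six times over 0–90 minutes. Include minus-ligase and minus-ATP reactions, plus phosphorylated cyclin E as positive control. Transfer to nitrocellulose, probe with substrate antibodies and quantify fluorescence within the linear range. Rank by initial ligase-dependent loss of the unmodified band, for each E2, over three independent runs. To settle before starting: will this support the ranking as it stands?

What this blot measures is the amount of antibody-reactive protein remaining at its original position. The first ubiquitin removes a molecule from that band, so disappearance reports substrate conversion regardless of subsequent chain length. That suits a ranking, and it avoids the poor transfer and masked epitopes that complicate measuring smears. Different antibody affinities should cancel when each band is followed against its own starting signal within the linear range.

I next ask whether a candidate that was never ubiquitylated could still lose its band. A protease accompanying the insect-cell ligase could do that, but ordinary proteolysis would also appear without ATP. Adsorption to tubes would show in both negative controls, and direct modification by UbcH5b would appear without ligase. Contaminating kinases could shift mobility, although the substrates are already phosphorylated and a small shift would look different from a ubiquitin ladder.

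Could a good substrate instead look poor? Unequal degron phosphorylation is the obvious route, and mass spectrometry addresses it, while gel filtration removes existing aggregates. Ubiquitin is in 375-fold excess over substrate, making early depletion unlikely. Cyclin E will show whether the enzymes work together. Cdc34 attaches the first ubiquitin relatively slowly and extends chains efficiently, whereas UbcH5b initiates more readily, so their rankings might differ. Keeping the series separate preserves that real distinction.

Timing deserves some thought because there are only four substrate molecules per ligase, and a fast candidate could disappear early. However, six points can cover both early and late conversion, and the curves themselves will reveal whether an initial slope is resolved. Using initial rates also limits the influence of ligase autoubiquitylation and enzyme decay.

I would go ahead as planned. I am fairly confident that the plausible sources of misleading band loss are either controlled or visible in the data, leaving little risk in ranking these candidates by conversion rate for each E2 at the stated concentrations.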